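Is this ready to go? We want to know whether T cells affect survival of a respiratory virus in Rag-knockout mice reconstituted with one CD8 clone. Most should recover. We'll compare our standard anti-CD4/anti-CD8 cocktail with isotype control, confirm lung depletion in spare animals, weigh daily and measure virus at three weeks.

The usual concern is that cells persist in the infected organ, but your lung samples address that.

What caught my eye was taking out two things in one stroke, which skips the state where a leftover causes trouble. A receptor fragment displayed on yeast can behave badly until a residual oily stretch is also removed, probably because it promotes clumping. With T cells, animals retaining one subset can die more often than those retaining neither. The evidence is mixed, so in mice with both subsets I'd have you check single depletions at the outset.

But that requires two subsets, one to lose and one to remain. Rag knockouts make no mature T cells, and you are supplying only a CD8 clone. Your cocktail therefore already amounts to a single T cell depletion. Go ahead with the two groups, comparing survival, weight recovery and late virus as planned.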